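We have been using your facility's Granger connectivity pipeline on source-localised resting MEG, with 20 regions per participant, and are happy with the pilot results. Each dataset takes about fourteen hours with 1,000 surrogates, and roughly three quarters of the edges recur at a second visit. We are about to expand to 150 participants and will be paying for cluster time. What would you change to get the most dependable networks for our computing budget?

Three quarters of edges recurring is respectable for resting MEG, so I'd keep the model and spend less on surrogates. As it stands, 150 datasets will take 2,100 hours.

- For group comparisons, use continuous Granger strengths and permute across participants. This needs no individual surrogates and avoids losing reliability through thresholding.
- If you need individual networks, stop testing clearly null edges after about 100 surrogates, reserving long runs for contenders. A flat cut to 200 leaves p values too coarse for correcting across 380 edges.
- Spend some savings on time-reversal checks, because source leakage can be reproducible too, and on analysing repeat visits from about 30 participants.

Nonlinear coupling can create false edges that beat surrogates, though not in every system. If networks look unusually dense, cross-check a few with partial mutual information on mixed embedding. This nonlinear measure can fail on band-limited coupling, so check disagreements by simulation.

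Keep data length and model order equal across participants, and benchmark the changes on your pilot data before booking cluster time.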